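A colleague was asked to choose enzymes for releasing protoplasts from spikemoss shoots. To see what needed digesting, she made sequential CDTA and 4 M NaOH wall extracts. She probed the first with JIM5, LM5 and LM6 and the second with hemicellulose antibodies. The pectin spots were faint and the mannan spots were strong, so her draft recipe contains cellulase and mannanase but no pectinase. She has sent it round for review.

These blots cannot justify leaving out pectinase. In spikemosses, most extractable pectin signal appears in NaOH, where she never looked for it. She should probe that extract with JIM5, LM5, LM6 and LM19, comparing unsaturated spots with CDTA at equal starting wall mass. JIM5 belongs in the set because it can bind homogalacturonan even after strong alkali, while LM19 checks for unesterified polymer it overlooks. The pattern is established in few species, and this comparison will test it in hers. Pectinase should remain a candidate until she has tried it in digestions.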